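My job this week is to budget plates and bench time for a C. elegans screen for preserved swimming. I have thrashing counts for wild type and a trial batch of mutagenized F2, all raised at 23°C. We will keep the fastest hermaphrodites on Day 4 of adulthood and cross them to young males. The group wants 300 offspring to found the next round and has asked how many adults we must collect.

That number depends on late fertility, and males alone may leave it needlessly low. Although FUdR blocks hatching, brief exposure can increase later cross-progeny. I will budget for 25 µM FUdR from 48 to 72 hours after egg preparation, then seeded, drug-free plates, with Day 1 males added after selection at 144 hours. Support for this is limited, so I will first count viable offspring from pulsed and untreated wild type, with and without males. Dividing 300 by the pulsed, mated mean, including barren mothers, gives my minimum collection.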